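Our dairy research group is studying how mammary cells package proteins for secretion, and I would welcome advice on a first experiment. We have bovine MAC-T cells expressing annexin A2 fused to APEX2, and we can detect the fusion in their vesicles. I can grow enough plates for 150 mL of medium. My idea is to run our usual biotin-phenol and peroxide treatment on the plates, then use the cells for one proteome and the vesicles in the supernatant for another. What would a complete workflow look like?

Your two proteomes will need two separate reactions, with the vesicles pelleted before they meet either reagent. A single treatment on the plate risks giving you biotinylated cells and no detectable vesicle signal, however much you concentrate the supernatant afterwards. The cause is unsettled, but the low concentration of vesicles in medium is the suggested one.

Start by conditioning medium made with vesicle-depleted serum for around 48 hours. Transfer it to tubes, and only then give the cells your usual treatment. Clear the medium with a 10-minute spin at 300 × g and a 20-minute spin at 2,000 × g. If large vesicles interest you, do not add a 10,000 × g step. Bring the 150 mL down to about 15 mL by ultrafiltration, divide it among sample and control tubes, and pellet by polymer precipitation.

The next part deserves the most care. Keep the pellet unlysed and pipette down the tube wall so that you do not wash it away. Let it sit under 500 µM biotin-phenol for 30 minutes, and follow with one minute of 1 mM H2O2. Stop the reaction and rinse using 10 mM ascorbate, 5 mM Trolox and 10 mM azide, then extract in RIPA supplemented with quenchers.

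Treat the first run as a pilot, since the basis for this is limited blot evidence from a human line. Load about 25 µg per lane and look for a streptavidin-HRP smear distinctly heavier than that from a pellet denied peroxide. You should also find the fusion, Alix and CD81, and no calnexin. A faint fusion band is a reason to check for lost pellet and scale up.

Once that works, enrich on streptavidin beads for mass spectrometry, confirming that most signal elutes and little flows through. Process an unlabelled pellet alongside to reveal polymer-precipitated background. The remaining hits may share vesicles with annexin A2, but the roughly 20 nm labelling range cannot establish that they bind it.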